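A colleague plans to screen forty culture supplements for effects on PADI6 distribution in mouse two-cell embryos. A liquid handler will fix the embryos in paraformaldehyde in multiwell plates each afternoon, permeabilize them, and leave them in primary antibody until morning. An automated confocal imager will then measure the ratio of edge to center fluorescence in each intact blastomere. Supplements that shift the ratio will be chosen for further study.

The incubation needs changing before the screen begins. Whole two-cell mouse embryos fixed this way acquire a false ring of PADI6 signal during overnight staining, and an edge-to-center ratio measures exactly that feature. Treating every well alike will not rescue the readout, because control and treated embryos could all be dominated by the same artifact.

Program the handler to run directly from fixation and permeabilization into one hour of primary antibody at room temperature, followed by washes and one hour of secondary. Stagger the plates, and fix only as many as can be finished that day.

The effect is not consistent from lab to lab, so check it on this platform with one fixed batch of untreated embryos. Stain half at once for an hour and half overnight, using the same exposure and segmentation for both. If neither half has a ring, either program is acceptable. Cortical enrichment after the short program needs confirmation in sections, though a slight apical excess may be natural.

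Schedule the screen around the same-day program.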